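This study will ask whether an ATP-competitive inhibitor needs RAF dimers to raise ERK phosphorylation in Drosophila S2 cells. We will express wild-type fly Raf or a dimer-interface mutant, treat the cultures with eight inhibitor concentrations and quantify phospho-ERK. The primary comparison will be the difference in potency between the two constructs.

First, we will measure inhibitor binding to both purified kinase domains, since an interface mutation can weaken drug binding and so mimic dimer dependence. Using tracer displacement with little ligand depletion, we will calculate Ki = IC50 / (1 + [tracer]/Kd) from each protein's own tracer Kd. We will also measure cellular dimerization by BRET at all eight concentrations. A lost phospho-ERK response will count as support for dependence only if the mutant binds normally and forms no drug-induced dimers. If either check fails, we will report the requirement as unresolved.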